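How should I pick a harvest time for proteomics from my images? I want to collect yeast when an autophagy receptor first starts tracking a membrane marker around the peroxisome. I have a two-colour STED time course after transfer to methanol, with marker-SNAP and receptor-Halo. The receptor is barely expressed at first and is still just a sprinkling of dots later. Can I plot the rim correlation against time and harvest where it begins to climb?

A scarce protein's STED profile largely reflects chance labelling and detection, even when its location is clear. That noise suppresses correlation, so your curve could climb simply because expression rises.

Repeat the course with Halo on the marker, since it labels more densely than SNAP, and reserve STED for that channel. Image receptor-GFP confocally, then correlate both intensities along the STED outline. Plot receptor brightness beside r before choosing your harvest. You get confocal resolution, and support for GFP is only observational, so check that your earliest samples give reproducible profiles.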